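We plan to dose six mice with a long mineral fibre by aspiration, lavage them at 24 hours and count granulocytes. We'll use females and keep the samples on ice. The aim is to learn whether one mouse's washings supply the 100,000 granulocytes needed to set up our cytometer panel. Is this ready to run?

Washing leaves some material behind, which misleads whenever the harvest is taken to represent the whole. With long mineral fibres, lavage can understate inflammation and even reverse a ranking, possibly because congested regions release few cells. Anyone ranking fibres needs histology of unlavaged lungs too.

Your mice may well retain cells, but your question concerns the harvest itself. A granulocyte that stays in the lung is unavailable to your cytometer, so the count correctly excludes it.

Go ahead as planned. Wash three times with 0.8 mL of cold saline, pool each mouse's washes, multiply total cells by the granulocyte fraction, and compare each yield with your 100,000.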